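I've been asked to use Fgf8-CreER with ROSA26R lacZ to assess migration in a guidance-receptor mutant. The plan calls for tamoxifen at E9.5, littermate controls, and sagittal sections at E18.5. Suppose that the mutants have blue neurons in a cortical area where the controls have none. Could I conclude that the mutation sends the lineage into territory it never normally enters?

"Never normally enters" would rest on an empty baseline. When a method shows only part of a population, something that becomes more abundant or easier to detect can look entirely new. My controls might already have descendants in that area, unrecombined or not expressing lacZ. I'd then be calling a normal destination ectopic.

So I could say that the area receives cells in mutants, but only that none were detected in controls with this driver, timing and reporter. A ROSA26R blank supports nothing stronger.

Recombination comes first, as the reporter can label most adult forebrain neurons. I'll check the driver for a neomycin cassette and add an E8.5 pulse, because waiting until E9.5 can lose much of this lineage's cortical label. Next comes the qualitative evidence that ROSA26R misses some Fgf8-lineage neurons, cause unknown. Other labs' findings are mixed, so I'll test it by crossing the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons though not progenitors. I'll match pulse and section level at E18.5. If normal embryos have Tau-labeled neurons in that area, I'll drop the claim of a new destination.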